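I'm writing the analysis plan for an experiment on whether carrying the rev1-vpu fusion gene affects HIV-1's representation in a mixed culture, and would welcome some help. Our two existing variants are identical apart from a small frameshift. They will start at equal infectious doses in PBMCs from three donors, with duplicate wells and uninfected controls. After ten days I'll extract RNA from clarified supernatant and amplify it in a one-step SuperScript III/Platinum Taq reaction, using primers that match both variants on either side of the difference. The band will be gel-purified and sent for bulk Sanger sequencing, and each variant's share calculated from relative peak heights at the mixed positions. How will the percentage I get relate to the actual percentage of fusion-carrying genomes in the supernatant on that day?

I first wonder what runs out. A productive day-ten culture might hold roughly 10^8 to 10^10 genomes per ml, so the reaction will probably plateau. However, both variants share primers and are almost the same length, so they should slow together and keep their ratio. Leftover inoculum and cellular DNA should be small beside that much new RNA, provided the virus spread well.

The plateau also lets strands reanneal into heteroduplexes. If I excluded those when cutting the band, an 80:20 mixture could become 64:4, or about 94:6. But a bulge of a base or two barely shifts migration on ordinary agarose, so a normal slice should recover everything.

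Then I consider the trace. The frameshift puts the sequences out of register downstream, giving many mixed positions. Individual peak heights vary with sequence context, perhaps by tens of percent, but averaging positions assigned against the two known sequences removes much of that.

So I expect your percentage to track the true supernatant share, roughly within five to ten percentage points, with no substantial bias toward either variant. Below about 10 to 20%, the minority becomes hard to quantify, so an apparently pure trace would not prove its absence.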